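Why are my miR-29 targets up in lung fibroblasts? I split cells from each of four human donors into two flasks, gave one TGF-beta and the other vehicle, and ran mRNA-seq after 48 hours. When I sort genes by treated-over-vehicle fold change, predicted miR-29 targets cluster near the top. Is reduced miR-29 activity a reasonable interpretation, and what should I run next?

A hasty answer would throw out your result on the grounds that raised targets are uninformative, and it would be misapplying that rule. The rule concerns one profile in which a target set outranks other genes. Those sets tend toward long, GC-poor 3′UTRs, and their miRNAs are not detectably scarcer than those of unshifted sets.

You sorted by treated-over-vehicle change, so every gene is measured against itself and its baseline level drops out. Reduced repression is a reasonable interpretation, and you can carry on with the standard analysis.

Fit expression with donor and treatment as terms, and extract the log fold changes for expressed genes. Take the conserved TargetScan targets of the miR-29 family, and use a one-sided Wilcoxon rank sum test to ask whether they increased more than the remaining predicted targets. Try random sets and other families to check specificity.

Then measure miR-29 by RT-PCR in both conditions, assaying the members individually because their shared targets cannot distinguish them. TGF-beta also changes transcription directly, so test whether restoring miR-29 selectively blunts the rise before claiming a mechanism.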